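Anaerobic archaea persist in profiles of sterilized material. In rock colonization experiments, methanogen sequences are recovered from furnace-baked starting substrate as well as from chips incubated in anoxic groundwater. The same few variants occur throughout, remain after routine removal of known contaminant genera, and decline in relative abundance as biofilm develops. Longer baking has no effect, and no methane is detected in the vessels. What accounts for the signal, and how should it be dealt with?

The signal is most likely contaminating DNA introduced after baking, during handling, extraction or PCR. A small, constant input explains why the same variants occur everywhere and lose share as biofilm DNA increases, and why longer baking changes nothing. Methanogens can appear in extraction blanks, but routine contaminant lists mostly cover reagent bacteria. Surviving that filter is therefore no evidence of colonization, however well they suit anoxic groundwater.

The sources to consider are these:

1. Material from other laboratory work, such as digester samples, cultures or amplicons, may have reached shared reagents or equipment. Compare the exact variants with previous projects, replace opened reagents, clean with bleach, and separate pre-PCR from post-PCR work.

2. A kit lot, rinse solution or crushing tool may carry the DNA. Change lots and bake tools and glassware, since autoclaving does not reliably destroy DNA.

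3. Reads may be leaking from methanogen-rich libraries on the same plate or run. If such libraries were present, repeat a few samples separately with unique dual indexes.

To locate the source, sequence freshly baked chips, extraction blanks and no-template controls in triplicate, using both old and fresh reagents, even if they give no band. Use the primers that detected the methanogens, since a blank tested with bacteria-specific primers cannot rule out archaea. Signal in the no-template controls implicates PCR or sequencing, signal first appearing in extraction blanks implicates extraction, and signal confined to chips points to handling. Add a little known carrier DNA to a second set of blanks, because empty blanks can recover trace contaminants poorly. Also run mcrA qPCR across the time course, where contamination should give low, roughly constant copies per extraction.

For the existing data, treat the baked substrate as a process control and compare unfiltered counts, since removing other genera inflates the methanogens' share. Remove the shared variants individually, supported by decontam if you have enough controls or DNA concentrations, and report results with and without them. Avoid deleting all methanogens, since the groundwater may supply real colonizers, and flag early samples whose total 16S copies are near blank levels. Reconsider colonization only for variants whose absolute abundance rises clearly above the controls.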